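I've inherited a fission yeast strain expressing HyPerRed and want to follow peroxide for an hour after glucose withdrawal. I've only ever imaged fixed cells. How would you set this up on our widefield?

I'd stick the cells to a lectin-coated glass-bottom dish and remove glucose by exchanging the medium on the stage. Grow them in EMM with 2% glucose and any required supplements to an OD600 of about 0.3 to 0.5. EMM has much less background fluorescence than YES. Check the strain's promoter first, since nmt promoters need roughly 16 to 20 hours without thiamine.

Coat a No. 1.5 dish with 1 mg/ml soybean lectin, let it dry and rinse. Settle the cells for ten minutes, wash off loose ones and add 1 ml of medium. Warm the microscope to 30°C at least an hour beforehand, along with all solutions. A steady room temperature also works if you have no heater.

Use a 60x oil objective, a Texas Red or mCherry cube, and focus lock if available. Start around 5 to 10% illumination with 100 to 200 ms exposures and 2 by 2 binning, taking one frame a minute. Accept grainier pictures than you would with fixed cells, because excess light both bleaches the sensor and generates peroxide.

Record ten minutes of baseline, then gently wash three or four times with glucose-free EMM, never letting the cells dry. Include about 110 mM sorbitol to match the osmolarity. Follow them for the hour, then add 0.2 to 1 mM peroxide to confirm that the sensor responds. Subtract background and divide each cell by its own baseline. Run a second dish washed with glucose-containing medium to reveal bleaching and handling effects, and do that one first as your practice run.

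The main trap is pH. Glucose withdrawal acidifies the yeast cytosol, which dims HyPerRed and can hide a real rise. Run the peroxide-insensitive C199S version in parallel before interpreting the traces. If its signal changes substantially, switch to HyPer7 or roGFP2-Tpx1, which are much less pH-sensitive but need excitation near both 405 and 488 nm. If cells keep washing away, a microfluidic chamber is worth borrowing.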